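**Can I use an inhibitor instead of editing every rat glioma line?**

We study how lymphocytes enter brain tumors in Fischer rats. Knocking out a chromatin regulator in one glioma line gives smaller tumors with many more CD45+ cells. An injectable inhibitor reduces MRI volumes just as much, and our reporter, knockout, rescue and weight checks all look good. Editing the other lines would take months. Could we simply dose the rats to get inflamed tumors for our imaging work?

**Best answer:** You might get tumors with fewer immune cells to image. Injection exposes leukocytes and their precursors, which your checks never examined. In mice, acriflavine can mimic Ago2 deletion on size while halving an infiltrate that deletion triples, and only the deletion needs adaptive immunity. That evidence is slim, differs between labs and may not carry over to rats, so validate your edited line first.

Look up whether your compound also damages proliferating cells. Next, count CD45+ cells and subsets per milligram of tumor after roughly five days of dosing, and again later. If they drop, check blood, spleen and dosed knockout gliomas for broader depletion.

Also compare inhibitor with vehicle, and edited with parental cells, in normal and Rag2-deficient rats. Divide each intervention's mean volume by its control's, and test the intervention-by-host interaction on logged volumes. A ratio climbing toward 1 in deficient rats signals adaptive immune dependence.

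Switch only if that dependence and the direction of infiltration both agree with your knockout. If they don't, keep editing or screen another inhibitor.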